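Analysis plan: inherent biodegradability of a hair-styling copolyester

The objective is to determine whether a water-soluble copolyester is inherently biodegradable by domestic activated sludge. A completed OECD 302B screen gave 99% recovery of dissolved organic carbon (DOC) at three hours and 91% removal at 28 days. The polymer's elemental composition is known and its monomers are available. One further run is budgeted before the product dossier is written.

**Primary endpoint.** Conclusions will rest on oxygen uptake. The screen cannot distinguish biodegradation from delayed sorption of breakdown products, despite its good early recovery.

**Design.** Triplicate sealed bottles will contain 110 mg/L washed sludge solids and 40 mg/L polymer carbon, with CO₂ traps and excess headspace oxygen. Blanks, reference controls and toxicity controls will accompany them for 28 days in darkness at 22 °C. The same bottles will supply initial and final DOC.

**Calculation.** Grams of oxygen equal 32ΔPV/(8.314T), using pressure drop (Pa), headspace (m³) and temperature (K). Blank-corrected uptake will be expressed as a percentage of theoretical oxygen demand.

**Validity.** The reference must reach 60% within 14 days. Blanks must not exceed 150 mg O₂/L, replicate relative standard deviation must not exceed 20%, and final pH must be 6.0–8.5.

**Interpretation.** The pass level is 60%. Biomass formation can leave oxygen roughly 10–20 points below DOC removal. A failing result with a much larger gap will trigger monomer tests and residue analysis. The dossier will give both readouts and state that this modification has not been ring-tested.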